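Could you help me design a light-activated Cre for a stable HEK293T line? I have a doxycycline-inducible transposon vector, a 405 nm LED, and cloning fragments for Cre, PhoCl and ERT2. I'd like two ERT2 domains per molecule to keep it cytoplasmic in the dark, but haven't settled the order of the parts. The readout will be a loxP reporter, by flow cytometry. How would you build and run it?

With two restraints on one molecule, count how many separate events it takes to remove them. If each has its own unreliable release, only the molecules that succeed twice become active, and the yield can fall much further than you intended.

For you, the tempting arrangement is an ERT2 at each end of Cre, each attached through PhoCl. In cells like yours, that can give visible photoconversion and no detectable recombination. The need for two cuts may be responsible, though the evidence is thin, and a shortened Cre N-terminus could also explain it.

You can avoid both by building Cre-PhoCl-ERT2-linker-ERT2. Keep Cre full length, put nothing before it, and use a glycine-serine linker of about seven residues. A single cleavage now sheds both anchors. Don't omit the second ERT2, because the single-anchor version leaks heavily.

Even this design has background, which rises with expression. Sort low and high expressers by induced green fluorescence before adding the reporter. Titrate a 24-hour doxycycline pulse from 2-10 nM, wash, and promptly give three 30-second exposures at 0.5 mW/mm², four hours apart. After five to six days, compare untreated, light-only, doxycycline-only and doubly treated cells, and keep the condition with the best light-to-dark ratio that yields enough recombinants.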